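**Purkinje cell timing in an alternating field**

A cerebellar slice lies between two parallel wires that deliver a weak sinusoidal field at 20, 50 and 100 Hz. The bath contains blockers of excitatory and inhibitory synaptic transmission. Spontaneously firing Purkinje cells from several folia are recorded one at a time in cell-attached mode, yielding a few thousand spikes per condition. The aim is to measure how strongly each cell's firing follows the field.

Use the standard phase-locking value and Rayleigh test for each cell. After removing the stimulus artifact, convert the N spike times to phases θ, inspect their histogram and calculate PLV = |mean(exp(iθ))|. For independent spikes, a value above about 2.1/√N is significant at the 1% level. Purkinje cells fire regularly, so verify this level using false cycle lengths unrelated to the stimulus or its harmonics, and allow for the three frequencies tested.

This score can fail in neurons that collect input from differently oriented parts of the folded cortex, as thalamic neurons do in the intact animal. Inputs arriving on opposite half-cycles can produce two peaks whose vectors cancel, which calls for scoring doubled phases as well. Here synaptic transmission is blocked, so no such inputs converge. Each cell responds to its own polarization, and a weak field favors firing once per cycle.

Cells on opposite walls of a folium may still prefer opposite phases. Summarize the population by averaging the individual scores, without pooling spikes across cells.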